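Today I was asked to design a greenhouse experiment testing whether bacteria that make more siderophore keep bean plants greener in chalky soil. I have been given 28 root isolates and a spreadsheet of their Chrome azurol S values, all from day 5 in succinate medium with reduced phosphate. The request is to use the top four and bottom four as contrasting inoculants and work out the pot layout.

Taking the bottom four straight from this sheet could fill my "low" treatment with excellent producers that happen to do badly on succinate. Roots supply many carbon compounds, so the intended contrast might disappear in the pots. Glucose alone could mislead me just as badly.

I'll therefore regrow all 28, after three saline washes, in M9-type medium without added iron, using succinate, 20 mM glucose, and ideally 5 mM benzoate in separate flasks. Reduced phosphate may be holding yields down too. I'll check several isolates at roughly 70 and 7 mM, noting growth and pH, and use full strength if it produces more.

On days 3, 5, and 9, I'll dilute full-phosphate supernatants and blanks fivefold with water to limit interference. I'll convert (blank − sample)/blank at 630 nm using matched desferrioxamine B standards, then multiply by the dilution.

Best titers will define my high group. My low group must grow well, stay low across substrates, and look weak on indicator agar too. Even then, production in soil remains an assumption.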